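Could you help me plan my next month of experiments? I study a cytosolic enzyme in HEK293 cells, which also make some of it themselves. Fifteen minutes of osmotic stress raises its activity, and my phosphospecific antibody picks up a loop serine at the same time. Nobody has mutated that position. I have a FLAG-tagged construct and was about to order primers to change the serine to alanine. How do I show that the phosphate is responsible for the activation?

Make a glutamine mutant alongside the alanine, and choose between them by their activity in unstressed cells. Alanine looks like the gentler change, but it can inactivate an enzyme, and an inactive enzyme will ignore stress even if the phosphate is irrelevant. In phospholipase D1, S505A reportedly has no basal lipase activity, while S505Q keeps working and is therefore the one to use. The evidence goes no further than that site and the cause is unknown, so either residue could suit yours.

1. Express wild type and both mutants at equal levels, checked by FLAG blot, and include empty vector. Assay independent replicates without stress.

2. Calculate (M − V)/(W − V), where M, W and V are the mutant, wild-type and vector activities. Without the subtraction, the cells' own enzyme could make a dead mutant seem functional. If that background dominates, silence it and use constructs resistant to the silencing.

3. Keep a mutant that scores near one, allowing for replicate variation, and discard any near zero. Commit before you see stress data. If neither retains activity, they cannot isolate the phosphate's role. This rule also does not apply if resting activity itself needs phosphorylation there, since both replacements should then lower it.

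4. Assay your chosen mutant and wild type with and without stress, and report absolute values beside fold changes. Confirm that the upstream kinase still turns on and that the mutant's phosphorylation signal drops.

5. Add a catalytically inactive construct to see what total loss of function does to downstream readouts. At rest, your mutant should instead behave like wild type. Add a glutamate version too, which may imitate the phosphate and raise activity without stress.

If those checks hold, a mutant that works normally at rest but no longer responds is good support for your hypothesis.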